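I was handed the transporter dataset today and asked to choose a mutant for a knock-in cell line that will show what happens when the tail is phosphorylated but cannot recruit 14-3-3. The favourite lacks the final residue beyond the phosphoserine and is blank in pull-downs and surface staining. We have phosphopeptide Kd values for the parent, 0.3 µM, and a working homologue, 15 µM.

Those blanks could reflect poorer phosphorylation combined with moderately weaker binding. Scaling the parent's Kd by 3 to 25 gives about 1 to 8 µM, still tighter than the working homologue. This mutant could therefore fail both of our requirements. That range has little evidence behind it, so I'll titrate the synthetic phosphopeptide beside both native tails. Separately, I'll measure cellular phosphorylation on phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls. If binding persists or phosphorylation drops, I need another mutant.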